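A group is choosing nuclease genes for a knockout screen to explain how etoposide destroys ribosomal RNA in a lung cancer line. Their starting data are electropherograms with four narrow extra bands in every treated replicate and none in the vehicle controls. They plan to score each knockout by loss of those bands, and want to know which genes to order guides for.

Work backwards from the readout. A band forms when many RNA molecules share a length. Chemotherapy in clean cells typically generates many lengths, hence a smear, whereas Mycoplasma infection can shift the products into a few bands. Replicates inherit that infection, and vehicle controls may still look normal. The screen could therefore map an effect of contamination.

Gene selection must consequently wait for Mycoplasma PCR on the cultures used. If it is positive, repeat the treatment in verified clean cells, since the effect's generality is unsettled. Order guides only if the bands occur without infection.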